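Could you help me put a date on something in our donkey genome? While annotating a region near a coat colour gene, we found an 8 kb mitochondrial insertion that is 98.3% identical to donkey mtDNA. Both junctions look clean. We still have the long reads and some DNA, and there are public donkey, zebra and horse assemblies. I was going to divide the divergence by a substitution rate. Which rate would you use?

Hold off on the rate, because the divergence could be your largest error. Assemblies occasionally seem to replace an old insertion's interior with real mtDNA, leaving clean junctions. A true identity near 90% would make yours at least five times older than it looks. That explanation is inferred, and your value may be right, so test it.

1. Find both flanks in the other equid assemblies. Score absence only where they join directly.
2. Align all copies to one donkey mitogenome, concatenated twice, and compare their identities. This matters most. Distrust yours if it is several points higher, particularly against other donkeys.
3. Settle any conflict with raw reads or amplicons anchored in the flanks.
4. For a corroborated insertion above 80% identity and under roughly 10 million years old, reconstruct the ancestral equid mitogenome, of age T. Keep alignments exceeding 150 bp and drop the control region. Where ancestral and modern bases differ, count the fraction f at which your insertion is modern. The age is (1 − f) × T.
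5. Give a range and check it against the distribution. Sharing with horses implies that it predates that split.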